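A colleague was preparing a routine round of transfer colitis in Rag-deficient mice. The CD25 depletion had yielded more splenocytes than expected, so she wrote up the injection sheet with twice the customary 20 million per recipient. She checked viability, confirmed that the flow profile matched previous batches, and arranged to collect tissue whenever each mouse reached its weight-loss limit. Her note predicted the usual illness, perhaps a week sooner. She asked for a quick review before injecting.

The preparation is sound, but the extra cells may leave most recipients healthy for months. Her prediction assumes that the injected ratio of effector to regulatory T cells (Tregs) determines the outcome. In fact, Tregs are replenished after transfer, partly from conventional cells, and success depends on how many conventional cells went in.

Protection needs a large conventional CD4 pool, B cells to support the converted Tregs, and Foxp3+ cells that escaped depletion because they lack CD25. Depleted spleen normally provides the last two. Doubling the dose supplies the first.

She should begin by staining for CD4, CD25, Foxp3 and a B cell marker, then multiplying each fraction by the viable dose. Around 6 million conventional CD4 cells, with 10 million B cells and about 1% Foxp3+ cells among CD4 cells, should lead her to expect protection.

The main correction is to return to roughly 3 million CD4+CD25− cells, or about 20 million splenocytes. Should she want a bigger T cell graft, she can take out the B cells or isolate CD4 cells, which on their own produce disease even at 6–10 million. Removing residual Foxp3+ cells using reporter donors is another route, though mice may then die before week four.

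If the doubled dose still interests her, it belongs in a small pilot next to the customary one. Evidence for the threshold is sparse, nothing firm is known about doses in between, and microbiota or depletion quality could alter it. She should fix tissue collection near day 28 while retaining humane limits.

Blood taken on days 14 and 28 will show whether the groups are diverging. At four weeks, Foxp3+ frequencies of a few percent of CD4 cells point toward disease, and values approaching a tenth point toward protection, but neither is diagnostic.

Finally, she must verify protection in colon sections. An animal can gain weight and carry many Tregs yet be severely inflamed, with few of those Tregs derived by conversion. Congenic marking would reveal that shortfall.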